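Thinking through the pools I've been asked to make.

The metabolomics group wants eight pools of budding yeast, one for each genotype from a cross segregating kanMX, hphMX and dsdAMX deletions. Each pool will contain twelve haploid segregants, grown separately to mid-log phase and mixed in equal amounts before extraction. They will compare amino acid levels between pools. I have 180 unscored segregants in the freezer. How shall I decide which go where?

Mixing makes my classification permanent. When samples are measured individually, a wrong label can be corrected afterwards. Once they're combined, a misplaced member contributes to the average and can't be taken out.

The easy route would be three selective plates, with D-serine deciding the dsdAMX split. But if two strains in a deletion pool really had the intact gene, a metabolite made only through that gene could turn up in the supposed null. The group might infer a bypass pathway. Misplacement the other way would dilute the wild-type signal.

That risk is real, because D-serine scoring can misassign many more strains than antibiotic scoring does. There isn't much evidence on how often, and no established cause or direction. Seeing the parents behave and half the progeny grow wouldn't tell me that any particular strain was right.

I'll therefore use plates for G418 and hygromycin, and colony PCR at the dsdAMX locus for every segregant before anything is pooled, working from the freezer stocks. One outside primer, paired with primers in the cassette and the native gene, will give two distinguishable products. Each run gets both parents and a water control. I'll repeat empty lanes, restreak and check ploidy for double bands, and admit only strains with a resolved genotype.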